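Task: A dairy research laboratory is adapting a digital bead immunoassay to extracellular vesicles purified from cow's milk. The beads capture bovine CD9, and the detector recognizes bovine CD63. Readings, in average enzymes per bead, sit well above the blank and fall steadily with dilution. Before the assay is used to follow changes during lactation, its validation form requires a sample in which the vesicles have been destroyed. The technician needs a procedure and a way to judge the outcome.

Use extended sonication without detergent. Adding Tween-20 is the convenient choice, but at concentrations up to 15% it can push a two-marker signal upward, to nearly three times its starting level. The likely reason is that a broken vesicle leaves several membrane pieces, and each piece holding both proteins can be counted. The reading drops only once pieces rarely hold both, so brief sonication is unreliable too.

1. Divide one milk vesicle preparation into matched aliquots, and add no detergent to them.
2. Leave one untreated. On first use, sonicate the others for 5, 10, 20 and 30 minutes at the same settings. Expect to need about 20 minutes, although instruments vary.
3. Keep the tubes cool throughout to limit protein damage.
4. Load the same amount of starting vesicle material from every aliquot, and include a buffer blank.
5. From the average enzymes per bead, work out the remaining fraction as (treated − blank)/(untreated − blank). Zero means complete loss of signal, and anything above one means the treatment added signal.
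6. Write into the procedure the shortest time at which readings flatten near the blank.
7. If single-protein assays are available, confirm that CD9 and CD63 each remain detectable. Damaged epitopes would also erase the paired signal, without showing that the proteins had been separated. Do not expect disruption to serve as a negative control in those single-protein assays.

The control is convincing when the paired signal approaches background while both antigens survive. If the signal stays high, check whether disruption was sufficient before blaming the antibodies.

Support for this approach is narrow and concerns CD81 and CD63 on purified plasma vesicles. The time course is therefore your test of whether it transfers to milk and this antibody pair. Stronger detergents, such as Triton X-100, would need their own validation.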